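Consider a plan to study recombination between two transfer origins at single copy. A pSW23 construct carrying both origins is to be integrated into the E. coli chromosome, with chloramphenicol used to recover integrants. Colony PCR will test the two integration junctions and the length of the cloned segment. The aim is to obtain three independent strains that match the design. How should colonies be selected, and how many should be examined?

Junction and insert PCRs can all be correct in a strain that differs from its design. Paired-oriT pSW23 constructs acquire the 1.3 kb host element IS10 just upstream of cat, and reactions that do not span this site miss it.

Reducing chloramphenicol can keep a susceptible free plasmid stable, but it helps integrants much less. Expect essentially none to be free of IS10 at 40 µg/ml, and only about a third at 10 µg/ml. The low dose makes suitable colonies available, and screening is what finds them.

1. Propagate the delivery plasmid at 10 µg/ml, and compare its digest with the starting DNA before use.
2. Select integrants at 10 µg/ml and keep that dose for restreaking and broth. The customary 25 µg/ml also permits insertion, at a frequency that remains unsettled.
3. Pick generously. The expected number of insertion-free strains is about one third of the integrants tested. Nine would yield three only on average, so pick about eighteen, expecting around six. Draw them from separate integration experiments to ensure independence.
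4. Run the planned junction and insert reactions.
5. Add a PCR with primers flanking the cat promoter, including the position 53 bp upstream of the coding sequence. Use verified plasmid as the control, and allow enough extension time for an extra 1.3 kb. A normal product of 0.4 kb would become about 1.7 kb.
6. Accept colonies giving only the short product. Repeat blank reactions, and set aside colonies giving both bands.
7. Sequence a long product to confirm IS10, which is flanked by a 9 bp target duplication.
8. Retest the cultures grown for storage. If one has changed, the first remedy to try is regrowth from an unaffected isolate at 10 µg/ml.

Freeze three independent integrants that pass the promoter PCR as well as the original tests.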